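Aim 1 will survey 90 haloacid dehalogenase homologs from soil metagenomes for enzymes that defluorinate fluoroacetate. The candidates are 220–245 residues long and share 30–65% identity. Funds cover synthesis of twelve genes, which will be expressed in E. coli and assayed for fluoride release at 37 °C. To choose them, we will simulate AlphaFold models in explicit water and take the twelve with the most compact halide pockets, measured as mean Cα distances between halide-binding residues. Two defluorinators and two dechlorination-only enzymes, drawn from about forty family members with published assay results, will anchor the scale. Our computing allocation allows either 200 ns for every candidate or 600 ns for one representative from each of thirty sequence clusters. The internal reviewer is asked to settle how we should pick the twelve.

Both simulation schemes cost 18 µs, so the apparent choice is between coverage and sampling. Simulating cluster representatives risks missing a defluorinator that differs from its neighbours at a few positions, while shorter runs risk incomplete relaxation. Either concern matters only if the measured distance predicts activity.

Model quality is probably adequate, since these are compact proteins from a structurally well-characterised family. The rationale is also reasonable, because fluoride is small and needs close stabilising contacts as it leaves. Those contacts, however, are made by side chains during catalysis, and Cα spacing reports them only indirectly. The water is also more than a surrounding medium. With no substrate specified, it will fill the pocket and solvate the halide-binding residues, so the mean distance may largely reflect hydration and cap opening. The relevant differences are plausibly below an ångström, comparable to model error and thermal motion. Longer runs would sharpen that average without showing that it matters.

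The four anchors cannot supply that evidence. A meaningless score would rank both defluorinators above both other enzymes one time in six, yet all twelve genes would depend on it.

The set from which the anchors come is more useful. About forty assayed family members link sequence directly to the property sought, and candidates of similar length at 30–65% identity should align well enough around the catalytic core to compare pocket residues. Relatedness is an imperfect guide, and the defluorinators may be few, but its predictive value can be tested in an afternoon. Poor expression in E. coli or instability at 37 °C could lose some soil enzymes under any selection method, so neither favours simulation.

The twelve should therefore be chosen by sequence, without either simulation scheme. Align the 90 candidates with all the assayed enzymes, and rank them by closeness to confirmed defluorinators and by the active-site residues that distinguish these from enzymes tested and found negative. Check the rule by withholding known enzymes, with their close relatives, and predicting their activity. Spread the picks across clusters, more widely if that check is weak. Confidence is high that this is the better-supported selection, although the hit rate remains uncertain.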